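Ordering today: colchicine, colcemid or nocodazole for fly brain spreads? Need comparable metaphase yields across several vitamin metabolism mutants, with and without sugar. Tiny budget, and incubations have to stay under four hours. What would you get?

Get colchicine. It's cheap, it's the standard for larval brain spreads, and the smallest bottle will outlast the project.

Make a 1 mM stock in water (0.4 mg/ml) and freeze aliquots protected from light. The powder is very toxic, so weigh it in a hood. Use it at 10 µM for 60 to 90 minutes at 25°C, as longer arrests overcondense the chromosomes. If you're adding sugar to cultured brains, include colchicine for just the final 60 to 90 minutes of that incubation.

The other two make sense in particular cases:

- Colcemid is convenient if you'd rather avoid powder, but the usual 10 µg/ml solution costs more per experiment.
- Nocodazole is better if you need to wash out the arrest, though it requires DMSO and a vehicle control.

No drug will guarantee equal yields, because the mutations and sugar may change how many cells enter mitosis. Pilot 60 and 90 minutes on wild type and your sickest mutant, with and without sugar, then use the shortest time that gives about 50 scorable metaphases per brain for every group. If one line remains sparse, dissect more brains and keep the timing fixed. Check for anaphases in the pilot too, since more than the occasional one suggests incomplete arrest. You can try 50 µM, though it may not help.

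Include any vitamin B6 mutants in that pilot, since glucose can make spindles resist colchicine in pyridoxal kinase mutants. For those, add cheap L-tyrosine to your order and use 1.7 mM (0.31 mg/ml, dissolved in warm saline) throughout the incubation in all groups, which partly restores arrest. In other lines, confirm surviving spindles by tubulin staining first.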